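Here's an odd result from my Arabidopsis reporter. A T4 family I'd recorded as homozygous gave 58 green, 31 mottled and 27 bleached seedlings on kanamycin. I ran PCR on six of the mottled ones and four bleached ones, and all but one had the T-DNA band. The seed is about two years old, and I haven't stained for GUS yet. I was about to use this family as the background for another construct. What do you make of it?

My best bet is that the family is homozygous but is silencing nptII. Mottling is typical of patchy silencing, and at least three of your four bleached seedlings carry the T-DNA, which true sensitive segregants would not. The single negative could easily be a failed prep from dying tissue.

The main alternative is a hemizygous parent, since 89 green or mottled to 27 bleached fits 3:1. That would require false positives in your PCR, so repeat it with wild-type DNA, water and an endogenous gene control. Weak seed or harsh plates are less likely, as two years of dry storage is normally fine.

To separate these, sow about 100 seeds each on half-strength MS with and without fresh kanamycin at 50 µg/ml, alongside wild type and the earliest generation you have. Stratify for three days and score after ten days of growth. Genotype about 24 seedlings from the drug-free plate. All positive means homozygous, whereas roughly six negatives means segregation, and you would need to reisolate a homozygote. If a trusted resistant line also mottles, remake the plates.

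Stain another 20 unselected seedlings for GUS beside the earlier generation, because reporter activity is what matters for your next experiment. You can stain some green and mottled ones today for an early look. Patchy or absent staining where you expect expression would suggest that silencing affects the reporter too.

I would hold off transforming this family, since a second T-DNA can worsen silencing, especially if both share a 35S or nos promoter. Go back to earlier seed or an independent single-copy line with uniform resistance and staining, and sow those candidates on soil now so that you lose little time. If this is your only family and GUS is uniform, it may still serve. In that case, put the new construct into wild type with hygromycin or Basta selection and different promoters, cross it in, and recheck GUS in the progeny.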